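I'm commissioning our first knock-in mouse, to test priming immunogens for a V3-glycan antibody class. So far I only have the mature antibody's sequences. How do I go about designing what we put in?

I'd knock in a realistic unmutated precursor, choosing its HCDR3 with particular care. V3-glycan antibodies depend heavily on that loop, and simply reverting V and J leaves the mature junction in place, which can make priming look misleadingly easy.

Assign genes with IgBLAST, then look for a published ancestor or ask the originating lab for early lineage sequences. An ancestor reflects one donor, so settle any ambiguous D-J position by searching unexposed repertoires for that junction with the position as a wildcard, counting each clonotype once per donor. Take the commonest residue, even if it is neither mature nor D-encoded or it weakens binding. If donors disagree or counts are sparse, test the alternatives too.

Also search human naive repertoires for HCDR3s with matching length, D reading frame and contact motif. Express 10 to 20, alongside your ancestor, in the germline heavy chain with a reverted light chain, and check affinity by SPR and autoreactivity on HEp-2 cells. Choose a representative, modest binder, adding a harder one if you can afford two lines. If only the simple revertant binds, improve the immunogen first.

Target the rearranged heavy VDJ, with promoter and leader, to the mouse JH region, preserving the intronic enhancer and constant genes for switching and hypermutation. The light VJ usually goes into the J kappa region. A model that rearranges human segments tests junctional diversity better, but gives less control over frequency.

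Use C57BL/6 and check B cell development and receptor editing before expanding the colony. For immunizations, transfer cells into CD45.1 hosts at roughly one precursor per 100,000 to one million B cells, since intact knock-ins have unrealistically little competition.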